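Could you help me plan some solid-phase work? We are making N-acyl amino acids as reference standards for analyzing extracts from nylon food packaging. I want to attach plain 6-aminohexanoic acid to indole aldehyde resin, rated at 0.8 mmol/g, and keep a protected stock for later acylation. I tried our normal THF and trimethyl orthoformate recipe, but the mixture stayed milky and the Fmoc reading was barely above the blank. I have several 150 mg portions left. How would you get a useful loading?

Run the reductive amination in 3:2 acetic acid/methanol, and replace the orthoformate with a large excess of 3 Å molecular sieves. The acid gets your compound into solution, and attachment still works despite protonation. Make both changes, because keeping orthoformate in this solvent is likely to leave you with only a third or so of the loading.

1. For each portion, fully dissolve 315 mg of amino acid (20 equivalents) in 7.5 mL of glacial acetic acid.
2. Put the resin, 5 g of sieve pellets and 5 mL of anhydrous methanol in a 50 mL polypropylene tube, and add the solution. Shake it on its side for 18 hours at 37 °C.
3. Transfer the suspended resin away from the pellets. Reuse that same liquid to flush out stranded resin several times.
4. To the suspension, add NaBH3CN (30 equivalents) in 2.5 mL of anhydrous methanol, and stir at room temperature for 18 hours. Hydrogen is released and HCN may be, so keep the tube vented in a fume hood and collect the liquids as cyanide waste.
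5. Filter, rinse away all sieve dust with methanol, and dry until the weight is steady. Leftover dust makes the loading read low.
6. Swell in DMF and treat for 2 hours with Fmoc-OSu (3 equivalents) and DIPEA (9 equivalents). Rinse with DMF, methanol and lots of dichloromethane.
7. Mask the carboxyl using trityl chloride (2 equivalents) and DIPEA (10 equivalents) in dichloromethane for 18 hours, then wash and dry. An hour in 80:15:5 acetic acid/methanol/triisopropylsilane frees it when needed.
8. Treat a weighed sample with piperidine and read the solution at 301 nm in a 1 cm cell. The loading in mmol/g is absorbance × volume in mL × dilution factor / (7.8 × sample mass in mg).

Divide the millimoles you need by that value to get the grams of resin for each standard. The threefold figure is not widely confirmed and cannot tell you your absolute loading. You can check it by running a spare portion with orthoformate in the same solvent.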